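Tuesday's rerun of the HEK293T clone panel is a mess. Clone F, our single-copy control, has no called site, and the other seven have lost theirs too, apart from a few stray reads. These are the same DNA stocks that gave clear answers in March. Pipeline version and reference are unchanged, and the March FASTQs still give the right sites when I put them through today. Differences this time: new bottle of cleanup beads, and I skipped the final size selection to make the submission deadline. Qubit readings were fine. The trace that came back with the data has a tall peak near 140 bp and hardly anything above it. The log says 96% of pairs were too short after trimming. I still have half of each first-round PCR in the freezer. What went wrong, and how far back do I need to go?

You almost certainly sequenced adapter or primer dimers, which explains the 140 bp peak and the short reads. Qubit counts dimers as readily as library. You can probably restart from the saved first-round PCRs, provided they contain real product.

There are three likely contributors:

1. Skipping size selection left the dimers in, and they cluster preferentially. This is my best bet, and restoring the step is the fix. However, so little material above 140 bp suggests that yield was poor as well.
2. The new beads may have lost the library or retained dimers, through poor mixing, a wrong ratio or a different formulation. Clean up a 100 bp ladder with the new and a trusted bottle at your usual ratio, and replace the beads if they differ.
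3. Ligation or first-round PCR may have failed, leaving dimers to take over. That would mean remaking the libraries with fresh linker and reagents.

To find your restart point:

1. Take a small aliquot of first-round product from clone F and two others, plus March material if available, and include a water control.
2. Clean up with trusted beads and repeat the second PCR without adding cycles. First-round product is often invisible, so a blank trace at that stage proves little.
3. Run traces before and after size selection. Use your March conditions, or about 0.8x beads, repeated if the dimer persists.
4. If you see a March-like distribution of larger fragments, process all eight this way. If you get only dimer, return to the DNA stocks. That is more likely if the new beads were also used before the first PCR.

I wouldn't simply reclean Tuesday's pool, as there's too little library to rescue reliably. Before resubmitting, check that the 140 bp peak is essentially gone and quantify by library qPCR. A quick PCR across clone F's known junction, using the finished library as template, will confirm that the right molecules are there.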